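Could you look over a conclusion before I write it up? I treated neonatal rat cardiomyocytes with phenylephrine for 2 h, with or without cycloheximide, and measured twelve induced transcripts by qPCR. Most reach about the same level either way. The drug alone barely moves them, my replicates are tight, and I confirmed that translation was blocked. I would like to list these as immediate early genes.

Add an earlier harvest before you use that label. Cycloheximide activates stress kinases and stops feedback repressors being made, so a transcript that lacks half its induction at 1 h may catch up by 2 h. That explanation is inferred, but none of your controls would detect the catch-up.

1. Sample phenylephrine alone at 0.5, 1, 2 and 4 h to locate each first rise.
2. At that time and later, collect untreated (U), phenylephrine (S), cycloheximide (C) and combined (B) wells, matching drug exposure in C and B.
3. Wherever induction is significant, calculate inhibition from linear expression values as 1 − (B − U)/(S − U). Repeat with B − C as the numerator, and flag any call that changes.
4. Inhibition that stays below 20% from the first rise supports immediate early status. Early inhibition of 20–80% means probable second phase, even with later recovery. Above 80%, with no effect of the drug alone, means clear second phase. These cutoffs are conventions.

Until then, write "cycloheximide-resistant at 2 h, class unresolved."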